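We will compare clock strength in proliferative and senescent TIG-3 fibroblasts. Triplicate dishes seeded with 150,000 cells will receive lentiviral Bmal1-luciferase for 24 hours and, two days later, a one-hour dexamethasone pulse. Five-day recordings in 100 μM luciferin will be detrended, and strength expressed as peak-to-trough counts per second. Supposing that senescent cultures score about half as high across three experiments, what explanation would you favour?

I would favour fewer light-producing cells in the senescent dishes. The result would not establish a weaker clock.

The dishes start with equal numbers, but at least three days pass before recording. Proliferative fibroblasts can roughly double once or twice in that time, passing the integrated reporter to their daughters, while senescent cells barely divide. Peak-to-trough counts scale with total light output, so half as many reporting cells with identical clocks would give half the score. Subtracting a trend removes the baseline but leaves this scaling intact. Differences in transduction or expression per cell could push the result either way, and three experiments would simply reproduce these biases.

Express the oscillation as a fraction of each dish's background-subtracted baseline luminescence, which can be done from the same recordings, and count cells in parallel dishes. If the gap disappears, overall brightness explains it. If relative amplitude remains lower, the population rhythm really is weaker, and single-cell imaging could then distinguish weaker individual clocks from poorer synchrony.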